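A structural biologist whose protein leaves a sizing column where four subunits belong will naturally assume four subunits. Yet an assembly of six can emerge there too, if it is compact or tends to fall apart. When two things can occupy one position, we tend to report the one we expected.

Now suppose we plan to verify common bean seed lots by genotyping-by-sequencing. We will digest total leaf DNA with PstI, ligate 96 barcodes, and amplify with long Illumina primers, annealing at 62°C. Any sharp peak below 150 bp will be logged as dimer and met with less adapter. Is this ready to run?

Notice that we are naming a product from its length, so anything equally short will inherit the name. Our trace is the column, and dimer is the expected four subunits. What might the six be? That takes knowledge of bean: these libraries can give a dominant product near 90 bp, probably copied from mitochondrial DNA by partly annealed primers. We would blame the adapters while it went on competing with our library.

So change two steps first. Suspend ground leaf in buffer containing 0.5% Triton X-100 to dissolve the organelles, spin at 200 g for 10 minutes, and extract only the nuclear pellet. Then run about 24 two-step cycles of 95°C and 72°C, 20 seconds each. Before size selection, check that the short peak is small or absent and the broad library remains.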